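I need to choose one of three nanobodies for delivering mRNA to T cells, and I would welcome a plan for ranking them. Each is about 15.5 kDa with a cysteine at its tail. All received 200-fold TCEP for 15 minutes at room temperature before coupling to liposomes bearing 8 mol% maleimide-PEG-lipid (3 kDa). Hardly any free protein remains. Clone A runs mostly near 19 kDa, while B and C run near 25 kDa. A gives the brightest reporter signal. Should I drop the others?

Keep all three for now, because your ranking may reflect how well each clone tolerates TCEP. Divide each mass gain by the lipid mass. A gives (19 − 15.5)/3, or about one anchor, whereas B and C give about three. Dimers would be nearer 30 kDa. Your treatment can break a buried disulfide, and dense maleimide can then tether all three thiols, possibly disturbing fold or orientation while the yield looks excellent.

First, reduce portions of each clone with 200-fold TCEP for either 5 minutes at room temperature or 15 minutes on ice. Include your original treatment for reference, and put every portion straight through a desalting spin column.

Next, make liposomes with 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid. Try a couple of other proportions with total PEG fixed, remembering that 1–2% maleimide may leave most of the protein unattached.

Couple at your intended loading, using the same ratio for every clone. Between 12 and 500 maleimides per nanobody is workable, though efficiency falls at the protein-rich end. Allow 2 hours at room temperature at pH 7.4, continue overnight at 4 °C, and quench with cysteine at 100 times the maleimide.

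Before dialyzing, run each reaction on SDS-PAGE beside its free nanobody. Measure conjugated/(conjugated + free) and the fraction of conjugate near 18.5 kDa, and choose conditions where both are high. If the 25 kDa band recedes with milder reduction, over-reduction was the likely cause. If free protein builds up, restore some reduction time or maleimide.

Finally, test binding on cells with and without the receptor, adding free nanobody as a competitor, and repeat the delivery ranking at matched density.

A may still win, since extra anchors have not been shown to impair binding. The settings also derive from just one nanobody's gels, so optimize each clone and use mass spectrometry if you need definite counts.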